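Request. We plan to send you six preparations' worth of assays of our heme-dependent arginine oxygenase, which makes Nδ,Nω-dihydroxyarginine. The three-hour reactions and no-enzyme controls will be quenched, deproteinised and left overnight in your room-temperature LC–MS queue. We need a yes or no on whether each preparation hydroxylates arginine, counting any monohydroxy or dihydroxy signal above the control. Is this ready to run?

Reply. Your vials will stand for a while, and unstabilised compounds can convert in that time, much as arginine in iced mouse blood gives way to ornithine, probably through continuing enzyme action. Your dihydroxyarginine may well decline overnight, since it probably reverts to monohydroxyarginine even without enzyme. Anyone assigning reaction order would need to age and reanalyse the supernatants to avoid mistaking breakdown for an intermediate.

To mislead you, however, the change would have to move a sample between your two categories. You count both forms as a yes. Any monohydroxyarginine formed by reversion comes from a molecule that your enzyme had already hydroxylated, so it is still valid evidence of activity. Send the samples as planned, and we will queue them normally and score each against its control.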